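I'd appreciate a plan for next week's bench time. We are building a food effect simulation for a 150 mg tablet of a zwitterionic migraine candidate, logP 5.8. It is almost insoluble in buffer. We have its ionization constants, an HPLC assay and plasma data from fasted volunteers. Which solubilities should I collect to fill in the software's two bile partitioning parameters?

Collect eight conditions. FaSSIF and FeSSIF alone could give you too much fasted absorption and too little food effect, since the oleic acid they omit may lower fasted solubility about twofold.

First, prepare taurocholate with phosphatidylcholine at 3 and 0.75 mM for fasting, and 15 and 3.75 mM for feeding. Prepare matching media containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasting and 6.5 and 0.72 mg/mL for feeding.

Next, assay the fasted media at pH 6.5 and the fed media at pH 5, 6.5 and 7. Leave room for fivefold changes in either direction.

Then estimate your parameters, Kn and Ki, from S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6). B is molar bile salt, and S0 and Si are neutral and ionized aqueous solubilities. Lipid content is absent from this expression, so fit unsupplemented and supplemented pairs independently. Use fasted pH 6.5 with fed pH 5, then check residuals everywhere.

Finally, simulate both states with each set. The case for preferring supplemented coefficients is still tentative, so let your fasted plasma data judge.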